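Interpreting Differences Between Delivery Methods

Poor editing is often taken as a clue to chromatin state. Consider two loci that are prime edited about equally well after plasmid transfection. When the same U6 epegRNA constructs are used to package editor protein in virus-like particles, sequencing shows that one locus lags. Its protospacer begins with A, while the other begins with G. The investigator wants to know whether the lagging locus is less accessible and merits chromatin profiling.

Guide construction must be excluded before the difference is assigned to the locus. Under ordinary cloning conventions, only the A-starting spacer receives an additional 5′ G. Continuous plasmid expression often hides the effect of that base. A short pulse of packaged editor exposes it, probably because fewer editor molecules carry a guide, and editing at some targets falls about three- to fivefold. The pattern can therefore mimic restricted access.

Inspect the construct, including bases contributed by the vector. If the spacer has 21 nucleotides, make two replacements of 20: the exact genomic match, and a copy whose first base is changed to G. Hold the rest of the RNA constant. Package all three concurrently, equalize particle numbers, and run replicated titrations. After roughly three days, divide indel-free correct reads by all aligned reads and examine doses short of saturation.

If the gap closes, it needs no chromatin explanation. If it persists, accessibility remains one candidate among several. The length effect has been characterized at few sites, so it must be measured at this one.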